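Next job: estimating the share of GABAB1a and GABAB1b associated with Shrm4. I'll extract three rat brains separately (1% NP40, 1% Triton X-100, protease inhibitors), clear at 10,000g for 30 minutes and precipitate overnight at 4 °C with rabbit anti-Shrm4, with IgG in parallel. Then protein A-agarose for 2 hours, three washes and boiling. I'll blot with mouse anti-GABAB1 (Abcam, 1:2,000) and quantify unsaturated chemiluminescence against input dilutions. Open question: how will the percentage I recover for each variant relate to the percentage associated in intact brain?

The recovered percentage will probably underestimate the share associated in brain, possibly severalfold, for both variants.

The antibody won't capture all the Shrm4, and complexes will dissociate overnight in detergent and during washing. These detergents also leave much postsynaptic and cytoskeletal material in the pellet, so my input represents only the extractable pool. Binding after lysis could push the other way, but dilution favours loss. The variants may differ in extraction and complex stability, so their shortfalls needn't match.

Could the bands be cross-reacting proteins? An impostor would have to precipitate with anti-Shrm4 but not IgG, bind anti-GABAB1 and run at roughly 130 or 100 kDa, as 1a and 1b do. That is unlikely, and rabbit heavy chain runs well below them, near 50 kDa.

I'll subtract the IgG signal and report each value as the percentage of soluble variant recovered with Shrm4. Measuring Shrm4 depletion from the supernatant will allow a rough correction for incomplete capture, but dissociation will still leave the figure a likely minimum for that pool.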